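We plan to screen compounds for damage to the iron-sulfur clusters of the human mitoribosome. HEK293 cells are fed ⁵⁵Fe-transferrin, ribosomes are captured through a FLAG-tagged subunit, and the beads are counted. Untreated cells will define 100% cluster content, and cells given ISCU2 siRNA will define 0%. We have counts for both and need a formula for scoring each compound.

The zero reference lacks ISCU2. Such cells import extra iron, which probably aggregates in mitochondria and sediments with beads. Your "zero" could exceed your 100%, inverting the scores.

1. Set the floor by depleting the ligating subunits of all three clusters, which leaves iron regulation alone. Keep the tag on a non-ligating subunit.
2. Include an unrelated mitochondrial FLAG protein to measure background.
3. Count lysate ⁵⁵Fe per milligram for every condition, including compounds. Score only those resembling untreated cells, because extra iron can conceal cluster loss.
4. Divide bead counts by input protein. Confirm that untreated samples exceed background and the floor approaches it.
5. Calculate 100 × (compound − floor)/(untreated − floor). Subtracting an ISCU2-depleted control is not a validated alternative.
6. Blot for bait and partners, since disassembly also lowers counts.

Evidence for the bead artifact and this replacement is limited, and laboratories report mixed results. Before screening, check lysate iron and control-bead counts under both depletions in your cells.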